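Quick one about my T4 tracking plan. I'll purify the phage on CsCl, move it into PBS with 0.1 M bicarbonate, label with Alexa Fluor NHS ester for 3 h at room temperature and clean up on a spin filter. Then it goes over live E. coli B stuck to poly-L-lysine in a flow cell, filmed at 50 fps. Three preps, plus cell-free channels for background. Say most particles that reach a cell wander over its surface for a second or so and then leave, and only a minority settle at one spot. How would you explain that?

Following the particles from the gradient, I'd first ask what survives the move out of CsCl. An abrupt drop in salt can burst T4 heads, leaving ghosts that still take up dye and stay on the spin filter. Stepwise dialysis largely avoids this, and since ghosts still adsorb, they wouldn't readily explain wandering and leaving anyway.

Next I'd follow the dye. Much of it hydrolyses and passes through the filter, and any left free diffuses too fast to track. The rest couples to lysines, so could it block receptor binding? To create this pattern, it would have to impair most particles. But most accessible lysines are on the head and sheath, the fibre tips are tiny targets, and each phage has six long fibres. I'd expect ordinary labelling to leave most particles functional, which titres against a mock-labelled aliquot would confirm.

Finally, in the flow cell, could a passing particle merely look attached? At roughly 4 µm²/s, free T4 diffuses a cell's width in about a tenth of a second or less. Following the surface for some 50 frames implies real retention, and visibly leaving rules out bleaching.

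So I'd explain it as reversible searching before commitment. The long tail fibres bind E. coli B lipopolysaccharide weakly, releasing and rebinding so that the phage moves across the surface. Usually they all let go and it escapes. Occasionally enough engage to trigger the baseplate, and the short fibres anchor it. Those are likely your settled particles, although settling alone doesn't demonstrate DNA injection.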